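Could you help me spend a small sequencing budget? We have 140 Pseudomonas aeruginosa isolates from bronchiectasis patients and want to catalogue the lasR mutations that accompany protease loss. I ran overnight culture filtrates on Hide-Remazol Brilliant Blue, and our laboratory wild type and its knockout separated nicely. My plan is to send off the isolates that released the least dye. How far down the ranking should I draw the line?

Redo the ranking first. Some lasR mutants read normally on hide even when a laboratory pair separates, so your catalogue could omit the very alleles you want. Test density-matched filtrates for casein clearing on skim milk agar and for elastin digestion with Elastin-Congo Red. Calibrate both against diluted wild-type filtrate, and draw each line between proficient and deficient controls, ideally from clinical backgrounds. Sequence isolates that are low on both, however strongly they digest hide, and retest split results. Include some intact isolates too, since these assays may not catch every mutant.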